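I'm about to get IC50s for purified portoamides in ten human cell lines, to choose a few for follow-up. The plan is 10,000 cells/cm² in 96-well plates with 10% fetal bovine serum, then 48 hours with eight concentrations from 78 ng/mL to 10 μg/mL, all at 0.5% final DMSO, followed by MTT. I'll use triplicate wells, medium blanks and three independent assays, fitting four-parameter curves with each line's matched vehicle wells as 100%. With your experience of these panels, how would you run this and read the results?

MTT reports how much dye the living cells reduce, so a lower signal can reflect fewer cells or less metabolic activity. Your density gives roughly 3,200 cells per well, which should leave most lines room to grow for 48 hours.

Could the DMSO distort the ranking? At 0.5% it may slow a sensitive line slightly, but every dose contains the same amount, and that line's own vehicle wells define 100%. The solvent effect therefore largely divides out, and what remains is too small to change your shortlist.

I'd run it as planned. Let the cells attach overnight, make the twofold series at 200 times final concentration in DMSO, fill the outer wells with PBS, and keep the MTT incubation consistent. Subtract blanks, fit each assay separately, and report the geometric mean of the three IC50s with its spread. If a line never falls to 50%, report greater than 10 μg/mL. Then take forward the lines with reproducibly low IC50s and a resistant comparator, treating differences under roughly twofold as ties.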